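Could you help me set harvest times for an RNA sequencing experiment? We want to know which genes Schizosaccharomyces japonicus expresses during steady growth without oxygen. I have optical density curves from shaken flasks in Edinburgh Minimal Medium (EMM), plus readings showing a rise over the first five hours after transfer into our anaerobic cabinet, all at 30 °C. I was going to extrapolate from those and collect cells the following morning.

Extrapolating could leave you sequencing arrested cells, since lipids made in air support the first divisions. This yeast needs no added sterols and can achieve roughly aerobic rates in anaerobic EMM at 37 °C, but laboratories' EMM results disagree for unexplained reasons.

Preculture in oxygen-purged EMM inside your cabinet through exponential phase, reinoculate, and measure growth at 30 °C. Run aerobic EMM and anaerobic yeast extract with supplements (YES) alongside. If only anaerobic EMM fails, use YES or buffered, supplemented yeast nitrogen base throughout. Time your harvest from the chosen medium's new curve.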